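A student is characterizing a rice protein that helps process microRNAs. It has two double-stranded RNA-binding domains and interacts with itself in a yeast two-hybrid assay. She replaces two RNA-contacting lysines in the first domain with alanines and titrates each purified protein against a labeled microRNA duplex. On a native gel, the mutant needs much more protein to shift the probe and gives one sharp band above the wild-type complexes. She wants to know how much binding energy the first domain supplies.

Shifted bands arise when bound protein slows labeled RNA in a gel. Their positions reflect size, charge and shape together.

**1. Does her sharp band establish one protein per RNA?**

No. The substitutions barely change protein mass, so slower migration raises the possibility of multimers. Disabling one domain of a self-associating protein can enlarge its complex while weakening binding. Domains left without RNA may stick together, although that mechanism is unproven.

**2. How can she find out what the band contains?**

She should size wild-type and mutant complexes by gel filtration at three or more protein concentrations spanning each binding transition, immunoblot the fractions, and run RNA and protein separately as controls. A steady peak suggests a defined complex, whereas rising mass suggests multimerization. Light scattering can resolve ambiguous sizes.

**3. When can she assign an energy to the domain?**

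She can use ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] only if stoichiometries match. Otherwise, the ratio mixes lost contacts with changed assembly. She should then report apparent Kd values with sizes and cross-check using isolated domains verified to be monomeric.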